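Delivering an agent has consequences beyond its intended action, and a control that never receives it hides the distinction.

A prime editor can silence a reporter gene by writing a stop codon. However, merely directing its DNA-nicking component there can lower the protein, by an unknown mechanism. Comparison with an untargeted editor then exaggerates editing.

Overproducing a protein in fly clock cells can shift activity between day and night. Unrelated proteins can do so too, possibly by burdening the cell, so comparison with parents making no extra protein falsely suggests specificity.

**Exercise**

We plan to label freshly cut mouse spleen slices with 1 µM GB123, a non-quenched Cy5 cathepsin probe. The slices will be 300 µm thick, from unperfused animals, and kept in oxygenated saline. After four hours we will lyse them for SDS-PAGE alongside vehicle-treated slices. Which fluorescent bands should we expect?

**Solution**

Vehicle omits the whole molecule, so any incidental binding will look like its intended chemistry. Dye and scaffold correspond to the nicking component or expression burden, and the reactive warhead to editing or protein identity. Activity could be overstated.

The likely extra band must be known separately. In serum-grown cells, non-quenched Cy5 cathepsin probes label albumin without needing their warhead, and the signal inexplicably survives SDS-PAGE. Quenched GB119 labels it only weakly. Unperfused tissue retains blood, so suspect a 66 kDa band above the cathepsins at 24–35 kDa.

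Check with 1 µM GB125, the inactive amide, which should reproduce only the upper band. Count bands absent from that lane and suppressed by an hour's pretreatment with 50 µM JPM-OEt.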